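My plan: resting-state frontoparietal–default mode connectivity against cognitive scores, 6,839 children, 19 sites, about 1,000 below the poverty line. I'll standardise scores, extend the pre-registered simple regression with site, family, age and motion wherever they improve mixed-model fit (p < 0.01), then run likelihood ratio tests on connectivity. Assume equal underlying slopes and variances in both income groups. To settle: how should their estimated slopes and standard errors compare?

Let's imagine that we end up wrongly reporting different slopes, although every model converged and every fit check looked fine. Working backwards, which step could have done that?

We might suspect choosing covariates from the data, since the final fit cannot show what other choices would have given. But we have only four named candidates, a fixed threshold, and selection on model fit rather than on the connectivity result. That leaves little room to manufacture an association. Covariates strongly related to scores should enter reliably at these sample sizes. If we select separately by group, a borderline one could enter only the larger model, but it would need an appreciable relationship with both scores and connectivity to move the slope much. Motion is the best candidate, and even there we would expect a shift smaller than the small group's sampling error. Reporting the pre-registered model alongside one common adjusted model would expose it.

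Next we look at precision. About 5,839 children against 1,000, with equal variances, gives a standard error ratio near the square root of 5.8, or 2.4. If connectivity is also standardised and the association is weak, the errors are roughly 0.013 and 0.032. Site and family clustering may alter these modestly. A shared slope of, say, −0.05 would then usually be significant in the larger group and usually not in the smaller. Reading those two likelihood ratio tests as a group difference is our likeliest route to a wrong conclusion, although the estimates themselves would be sound.

So we should expect the same slope in both groups apart from sampling noise, with a standard error about 2.4 times as large below the poverty line. The difference has a standard error of roughly 0.034, so gaps up to about 0.07 would be unsurprising. We judge it with an income-by-connectivity interaction in one model.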